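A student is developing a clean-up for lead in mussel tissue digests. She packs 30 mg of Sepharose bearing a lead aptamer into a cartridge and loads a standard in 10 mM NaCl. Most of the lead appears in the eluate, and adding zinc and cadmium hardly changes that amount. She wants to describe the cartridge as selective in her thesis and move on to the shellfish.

Question 1. Why should she first switch to loading and washing in 5 mM MgCl₂ at pH 6.0?

Answer: In weak sodium chloride, DNA sorbents catch divalent metals irrespective of sequence. Magnesium suppresses this, probably by filling nonspecific sites. Her unchanged lead signal proves little, since zinc and cadmium could be retained too.

Question 2. How should she repeat the experiment?

Answer: She should run aptamer and poly-T cartridges side by side. Each receives 5 mL of the magnesium solution, a pH-checked 1 mL sample in that solution containing 30 ng per metal, and a 5 mL wash, all at 4 °C. Three seven-minute soaks, each with 250 µL of 1 mM EDTA at pH 6.0 and room temperature, release the lead. She then measures every metal in every fraction.

Question 3. What outcome would justify her claim?

Answer: The aptamer eluate should hold around 80% of the loaded lead and little zinc or cadmium, while poly-T yields only around 10% of the lead. The claim cannot cover copper, which co-elutes, and she must check spiked mussel digests separately.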